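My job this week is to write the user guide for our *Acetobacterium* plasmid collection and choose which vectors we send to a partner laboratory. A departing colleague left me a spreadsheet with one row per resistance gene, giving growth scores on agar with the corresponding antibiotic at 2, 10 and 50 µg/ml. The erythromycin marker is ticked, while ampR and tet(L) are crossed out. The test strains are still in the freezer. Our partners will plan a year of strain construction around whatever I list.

What would a cross mean to someone reading my guide? They would assume that the gene is useless in this host, although all we know is that one drug gave no selection on agar at three widely spaced doses. A marker can fail that test and work with an analogue or in liquid. That happens with ampR and carbenicillin in *Eubacterium limosum*, though I cannot assume the same for our organism.

So the shipping list needs some bench work first. I'll thaw the ampR strain and its control and compare them on carbenicillin and ampicillin, in both plates and tubes, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. The old leap from 10 to 50 could conceal every dose that stops the control but spares the marked cells. Promising doses must then recover verified new transformants, with nothing growing from a mock transformation.

I'll give tet(L) finer steps and a broth test too. If it still fails, tet(M) deserves a try before I write off tetracycline.

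The guide will have one row per gene, drug and medium, with untested combinations labelled as such.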